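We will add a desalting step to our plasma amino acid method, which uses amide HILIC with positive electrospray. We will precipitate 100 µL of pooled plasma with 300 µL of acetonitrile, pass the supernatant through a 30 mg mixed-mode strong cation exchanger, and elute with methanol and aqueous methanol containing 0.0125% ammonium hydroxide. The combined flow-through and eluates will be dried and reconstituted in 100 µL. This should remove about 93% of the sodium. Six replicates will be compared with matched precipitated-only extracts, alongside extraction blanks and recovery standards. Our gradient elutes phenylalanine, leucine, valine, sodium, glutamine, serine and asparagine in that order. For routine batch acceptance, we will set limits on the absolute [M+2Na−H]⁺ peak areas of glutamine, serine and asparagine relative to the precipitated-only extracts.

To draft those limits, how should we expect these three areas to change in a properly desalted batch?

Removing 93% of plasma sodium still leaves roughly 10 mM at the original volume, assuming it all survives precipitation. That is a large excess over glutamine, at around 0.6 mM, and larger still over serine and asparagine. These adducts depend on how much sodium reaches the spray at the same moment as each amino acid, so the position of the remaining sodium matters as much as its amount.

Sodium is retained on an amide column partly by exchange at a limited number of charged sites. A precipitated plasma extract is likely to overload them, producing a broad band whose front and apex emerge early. Its tail probably runs under glutamine, serine and asparagine. What does that much salt do to their signals? It favors adduct formation, but it also suppresses electrospray ionization, and polar compounds tend to be especially vulnerable. An absolute area reflects both the fraction carrying sodium and the efficiency with which any ions reach the gas phase.

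Desalting should restore much of that efficiency, while the remaining sodium is probably still ample for making adducts. The disodium ion could then be a smaller share of a much larger signal. I would therefore expect these three areas to be more likely to rise than fall, although the size of the change cannot be calculated from 93% removal.

Do not draft limits that require a decrease, since they risk rejecting good batches and passing ones that have lost amino acids on the cartridge. Allow for increases, and set each compound's numerical range from your six replicates, once the recovery standards are acceptable and a sodium cluster trace confirms the desalting.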